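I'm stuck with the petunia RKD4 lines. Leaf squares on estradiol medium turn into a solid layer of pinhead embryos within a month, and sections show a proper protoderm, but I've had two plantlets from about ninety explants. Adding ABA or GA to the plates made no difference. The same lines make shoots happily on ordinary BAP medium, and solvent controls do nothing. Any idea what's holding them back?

My best bet is that they are staying on estradiol too long. RKD4 pushes cells into an early embryonic state, and development normally proceeds once it is switched off. ABA or GA would not be expected to override that, while the protoderm and your controls suggest that induction itself is sound.

I'd work through the possibilities in this order:

1. RKD4 is still being induced. Rinse the tissue in liquid MS and move it to hormone-free MS with 2 to 3% sucrose and no estradiol, replating after three days and again a week later. Keep some on estradiol for comparison. Cotyledons appearing within two or three weeks only after withdrawal would settle it.
2. Expression persists after withdrawal. If you already transfer them, suspect carryover or leakiness, and try a week on 0.2% activated charcoal. Measure RKD4 transcript a week later against induced and solvent controls, and favour lines that shut off cleanly. Your blank solvent controls make carryover likelier than strong leakiness.
3. The embryos are crowded or fused. Tease the layer into 1 to 2 mm clusters, remove the old leaf and seal with micropore tape to limit ethylene. Development only at the edges or in separated pieces points this way. Check where your two plantlets arose, since losing contact with the medium would also have reduced their estradiol dose.
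4. They need help maturing. If they elongate after withdrawal but turn glassy or fail to germinate, retry ABA at 1 to 5 µM for two weeks, followed by half-strength MS with 1% sucrose. The earlier test says little if estradiol was present.

For the next batch, compare 4, 7, 14 and 21 days of induction at your present dose and a fifth of it, scoring rooted plantlets per explant. Culturing on filter paper lets you move a whole plate at once. If you still get a stalled layer, try an estradiol-soaked alginate bead on top of a few leaf squares on plain medium. Local induction gives fewer embryos that mature better in PLT/WOX tomato, perhaps by reducing dose or crowding, but may not carry over to RKD4 petunia.

If you mainly need plants, put washed clusters on your usual BAP medium and root the shoots, though these won't count as evidence of embryo conversion.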